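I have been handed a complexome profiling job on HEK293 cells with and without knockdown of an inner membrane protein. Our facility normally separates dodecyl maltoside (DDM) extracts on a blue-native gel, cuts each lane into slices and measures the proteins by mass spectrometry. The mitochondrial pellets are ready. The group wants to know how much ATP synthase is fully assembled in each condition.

The spectrometer only reports what survives the gel. Coomassie G-250 can split F1 from Fo, and I would mistake that F1 for an assembly intermediate. The evidence is qualitative, with no correction factor, and the loss might differ between conditions. Another detergent would leave the dye in place.

So I will cut my slices from a high-resolution clear-native gel, with no Coomassie anywhere. I will match DDM-to-protein ratios, load with glycerol and Ponceau S, and run a 3–12% gradient at 4°C. My cathode buffer will be 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, whose mixed micelles provide the charge. The anode gets 50 mM bis-tris-HCl, with both near pH 7.0.

I must retain and slice the front to count free subunits. My semi-quantitative estimate will be ATP5A intensity in the holoenzyme slices, near 610 kDa, divided by ATP5A intensity across all slices. Fo subunits should peak alongside the holoenzyme. I will also blot one extract from both gel types, since F1 seen only with dye would suggest breakage.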